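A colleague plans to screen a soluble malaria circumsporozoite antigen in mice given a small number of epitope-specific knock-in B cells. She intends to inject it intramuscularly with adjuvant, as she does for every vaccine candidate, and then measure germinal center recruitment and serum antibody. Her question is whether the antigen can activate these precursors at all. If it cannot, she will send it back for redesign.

The readouts suit the question, but intramuscular failure would be too little reason for a redesign. In mice with about ten PCT64 precursors per million B cells, the soluble HIV trimer ApexGT5 in Sigma adjuvant gives almost no priming in muscle. An equal dose given intraperitoneally produces lasting splenic germinal centers and specific IgG. Whether a malaria antigen shares this behavior is an open question, so she should build the answer into her screen.

First, she should transfer cells at the precursor frequency she actually cares about and divide the recipients into four groups. One receives antigen and adjuvant intramuscularly, one receives them intraperitoneally, and the other two receive adjuvant alone, one by each route.

Second, she should use the same batch and dose in both antigen groups, so that a difference in material cannot pass for a difference in delivery.

Third, around day 13, she should collect serum, spleen and draining nodes. She should measure epitope-specific IgG and count transferred germinal center cells in both tissues, judging each group against its own control. The spleen is essential, because that is where an intraperitoneal response is read.

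Finally, she should act on the pattern. Good intramuscular priming lets her keep her customary route. Priming only after intraperitoneal injection means that the antigen is active, and she should continue by that route while reporting the weakness in muscle. Such a result shows that delivery matters without explaining why. Silence in both groups settles nothing, since scarce precursors or modest affinity can hide an active protein. In that event, she should verify the antigen and the cell transfer and repeat with about 100 precursors per million.

I recommend running the four groups before any request for redesign goes out.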